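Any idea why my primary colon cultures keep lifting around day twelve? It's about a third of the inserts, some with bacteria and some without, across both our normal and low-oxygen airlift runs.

Most likely the cells are losing their grip on the coating. Over ten days or so, primary colon cells can degrade a thin matrix layer while the crowded sheet builds tension, and the weakest inserts peel first. Since it happens with and without bacteria and at both oxygen levels, neither is likely to be the main cause.

I'd change the coating first. If you use dilute Matrigel, try collagen IV at about 10 to 30 µg/cm², or a chemically crosslinked collagen I gel, which resists digestion and contraction better. Make sure it covers the membrane right to the rim.

The second possibility is that the cultures are aging out. Differentiated colonocytes only live for several days, so a sheet switched to differentiation medium can run out of replacements at about this point. Keep some Wnt, R-spondin and Noggin underneath, for example 10 to 25% conditioned medium, and feed daily if it yellows. Third is handling or drying, which can start a tear in an older sheet. Keep tips off the membrane, wash gently down the wall and fill the empty wells with PBS.

Photographing the same inserts daily from day eight is the quickest way to tell these apart. A healthy sheet curling from the rim suggests attachment, whereas thinning, shed cells and scattered holes suggest exhaustion. Damage just after washing, or mostly in outer wells, suggests handling or drying. Check your records too, in case the failures share a donor, insert lot or coating day.

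Next run, compare your current and new coatings, each with and without extra growth factors, using one cell preparation. Aim for six inserts per group and carry them to day sixteen, because with only a third failing, triplicates can easily look cured by luck.

If you need data in the meantime, finish experiments by day nine or ten, provided the differentiation markers you need are present, and seed about half again as many inserts.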